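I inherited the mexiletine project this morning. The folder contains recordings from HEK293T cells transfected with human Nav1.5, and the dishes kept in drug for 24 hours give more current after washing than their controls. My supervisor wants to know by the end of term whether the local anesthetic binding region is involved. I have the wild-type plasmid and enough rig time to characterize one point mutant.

I need to design the primers for Y1767A. Habit would send me to F1760A, but that residue earned its reputation in acute block. The day-long increase carries on without it, and I could end up dismissing the region by mistake.

I'll give sister dishes of each construct mexiletine or vehicle for 24 hours, wash, and calculate treated over vehicle peak density. If wild type exceeds one and Y1767A sits near one, with a clear difference between them, that favors binding there. I would still have to consider folding and gating.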